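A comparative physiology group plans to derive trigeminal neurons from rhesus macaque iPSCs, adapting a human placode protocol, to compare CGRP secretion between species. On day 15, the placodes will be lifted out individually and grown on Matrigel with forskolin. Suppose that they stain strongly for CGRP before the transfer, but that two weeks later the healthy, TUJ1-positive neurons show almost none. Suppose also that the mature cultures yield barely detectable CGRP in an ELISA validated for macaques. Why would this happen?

**1. Which step is the leading suspect?**

Suspect the separation of the placodes from the flat cells around them. In human iPSC-derived placode cultures, this largely abolishes CGRP expression, whereas passaging all the cells together preserves it. Matrigel and forskolin reduce cell death without saving CGRP, so healthy neurons are no reassurance. In macaque cells, this explanation is a possibility that needs testing.

**2. How much of the mechanism is understood?**

The human neurons need accompanying cells to sustain expression. It remains unknown whether the flat cells instruct their fate or offer trophic or density-dependent support.

**3. What should the group do before claiming a species difference?**

It should divide one day 15 differentiation into picked and whole arms, dissociate both with Accutase, and plate each on Matrigel at 200,000 cells/cm² in the same medium. It should stain for CGRP and TUJ1 after one to two weeks, then compare release per neuron evoked by inflammatory soup at day 55. If neither arm performs, the induction and assay need checking. If only the whole arm does, the group should compare species using mixed cultures.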